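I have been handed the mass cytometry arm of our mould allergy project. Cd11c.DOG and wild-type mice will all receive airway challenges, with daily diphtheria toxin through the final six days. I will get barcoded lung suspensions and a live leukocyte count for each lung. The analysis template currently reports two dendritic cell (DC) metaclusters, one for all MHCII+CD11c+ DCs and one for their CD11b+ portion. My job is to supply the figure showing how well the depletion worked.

The obvious figure compares those metaclusters between genotypes, but each pools cells that can move in opposite directions. Under sustained CD11c-directed depletion in inflamed lung, CD64+ inflammatory DCs can climb above control levels and wholly hide the conventional DC loss. Metal tags do not change that arithmetic. I should be prepared for two flat totals and build the figure around subsets.

1. I need XCR1, CD11b, Mgl2, CD26 and CD64 in the panel, plus markers for macrophages and plasmacytoid DCs.
2. I will identify macrophages by combined expression of markers such as MerTK, Siglec-F and CD64. A cleanup step that removes everything CD64+ would erase the population that could explain the totals.
3. Most importantly, I will keep XCR1+ cDC1s, CD26-high CD11b+ cDC2s and CD26-low CD64+ inflammatory DCs unmerged. I will then resolve Mgl2+ cDC2s, using inflamed controls as my reference because some inflammatory DCs carry a little Mgl2.
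4. I will multiply each cluster's fraction of live leukocytes by that lung's leukocyte count, and display numbers and proportions next to the totals.
5. I will calculate depletion per subset as 1 − (mean transgenic number / mean wild-type number). A negative value means expansion.
6. I will reconcile each metacluster's change with the summed changes in its non-overlapping parts, including unassigned cells. Conventional losses cancelled by inflammatory gains would demonstrate masking.
7. I will check that cDC1s, plasmacytoid DCs and alveolar macrophages all decline. Their persistence would suggest failure, whereas unchanged interstitial macrophages would not worry me.

Support for this pattern is limited to one strain, lung model and sampling time, so step 6 is my own test of it. If it holds, my legend will describe altered DC composition and reduced alveolar macrophages. I will not attribute the expansion to rapid precursor recruitment, which is plausible but untested.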